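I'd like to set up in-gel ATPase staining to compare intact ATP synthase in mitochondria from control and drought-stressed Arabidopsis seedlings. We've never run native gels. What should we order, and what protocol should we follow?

Use high-resolution clear-native PAGE followed by lead staining, which leaves white bands wherever ATP is hydrolysed. Blue-native also works, but its Coomassie can sometimes detach the F1 head, understating intact enzyme. That may not happen in Arabidopsis, so run control and stressed extracts both ways before relying on blue-native.

Order 3 to 12% native Bis-Tris gels, a compatible tank, dye-free running buffers, native markers, Coomassie stain, dodecyl maltoside (DDM), protease inhibitors, Percoll and the reagents below.

1. Grind 5 to 10 g of seedlings cold in 0.3 M sucrose, 25 mM MOPS, 2 mM EDTA, 1% PVP-40, 0.5% BSA and 20 mM ascorbate, pH 7.5.
2. Filter, clear at 2,500 g for 5 minutes and pellet at 17,000 g for 15. Purify on an 18/25/50% Percoll gradient (40,000 g, 45 minutes), since chloroplasts have their own ATP synthase. Wash the lower-interface band without BSA.
3. Solubilise 100 µg in 20 µl native sample buffer with inhibitors and 1% DDM for 20 minutes on ice. Clear at 20,000 g and add Ponceau S to 0.01%.
4. Run 40 µg per lane cold at 150 V, with 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer.
5. Equilibrate in 35 mM Tris, 270 mM glycine, then add 14 mM magnesium sulfate, 8 mM ATP and 0.2% lead nitrate (toxic, so collect the waste).
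6. Photograph against black from 30 minutes to overnight.

Quantify the roughly 600 kDa band before it saturates, using three independent preparations. Free F1 also stains, near 400 kDa. Coomassie-stain duplicate lanes to distinguish less enzyme from lower activity. For dimers, solubilise instead with digitonin at 5 g per gram of protein.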